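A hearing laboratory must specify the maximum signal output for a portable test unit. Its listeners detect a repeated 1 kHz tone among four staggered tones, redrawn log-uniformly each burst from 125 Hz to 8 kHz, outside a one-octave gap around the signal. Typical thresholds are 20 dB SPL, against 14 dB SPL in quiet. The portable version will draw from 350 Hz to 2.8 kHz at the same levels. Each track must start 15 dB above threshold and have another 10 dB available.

Spreading N tones over W usable octaves gives density N/W, so nearby energy rises by 10 log10(5/2), or 4 dB. However, threshold also depends on segregating the signal. Confining the tones to three surrounding octaves largely removes easy segregation, pushing masking toward on-frequency levels, roughly 20 dB higher.

Required output is therefore baseline plus shift plus margins: 20 + 20 + 15 + 10 = 65 dB SPL, rather than 49.

Because that shift is thinly supported, check beforehand with otherwise identical maskers within a third of an octave of the signal, adding 25 dB to the highest threshold.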